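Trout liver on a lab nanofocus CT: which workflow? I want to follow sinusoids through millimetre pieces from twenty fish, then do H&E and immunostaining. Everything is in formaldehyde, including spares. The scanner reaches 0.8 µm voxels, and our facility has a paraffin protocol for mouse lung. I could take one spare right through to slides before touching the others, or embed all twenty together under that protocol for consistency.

Best answer. Voxel size is what people tend to query, but 0.8 µm puts several voxels across a sinusoid. What catches my attention is that you'd be borrowing a method that works on a slim margin of contrast. When pores are filled with something almost as dense as their lining, a change of specimen can be enough to make them undetectable.

Human liver in wax can show little detail on a scanner model that resolves lung, probably in part because protein and wax differ so slightly. I suspect the same of trout, though I don't know it. You could end up with twenty scans that understate how vascular the tissue is.

Take the single spare first. Unstained paraffin can reach cellular detail, but success is uneven across laboratories. Cut a narrow core, allow a long scan, and use both drift correction and phase retrieval. Then see whether the sinusoids in its stained sections can be followed in the reconstruction.

If they can't, try freeze-drying another fixed spare. Acidify with acetic acid, wash in phosphate-buffered saline and then ultrapure water, dehydrate in ethanol, snap-freeze, and lyophilise in a machine that tolerates ethanol. Scan dry, rehydrate and embed. Human liver treated this way shows its microanatomy and still stains, although it can shrink to two-thirds of its length. For trout, measure the shrinkage yourself, look for ice damage, and compare each antibody with a conventionally processed piece.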